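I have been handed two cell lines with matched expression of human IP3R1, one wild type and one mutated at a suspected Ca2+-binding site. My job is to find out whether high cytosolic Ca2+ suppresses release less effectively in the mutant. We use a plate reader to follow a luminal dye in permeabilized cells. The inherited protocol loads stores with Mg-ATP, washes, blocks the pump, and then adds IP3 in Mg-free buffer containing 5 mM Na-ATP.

Most people would keep that buffer and titrate IP3 until the lines separated. But I would be saturating the receptor with free ATP, whose EC50 is only around 150 µM. A real loss of inhibition could stay invisible across my IP3 doses.

So I will load normally, wash out the Mg-ATP thoroughly, and trigger release with 1 µM IP3 in 100 µM Na-ATP. Neighboring wells will get 5 mM ATP for comparison. If any magnesium must remain, I will calculate free ATP.

I expect inhibition to need more Ca2+ at low ATP, so my series must include 30, 100 and 300 µM, with extra wells wherever wild-type release slows. Lower concentrations will tell me whether activation has changed. Each ATP level needs its own chelator-buffered, measured Ca2+ solutions.

I will compare initial release rates after subtracting IP3-free controls, then confirm any gap at 10 µM IP3. My reasoning rests on sparse single-channel evidence for one site, so running both ATP levels on one plate is my check that it carries over.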